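A quick reader calls a transporter calcium-regulated because removing calcium stops it. In charged artificial vesicles with little salt, however, magnesium can restore uptake just as well, probably because either ion steadies the membrane.

Similarly, swirling in a shallow well supplied with acid and base gets attributed to a surfactant made there. Leave out a surfactant ingredient and the swirling persists, possibly driven by buoyancy. Both treatments do more than the one thing intended, and the intended thing takes the credit.

**Exercise.**

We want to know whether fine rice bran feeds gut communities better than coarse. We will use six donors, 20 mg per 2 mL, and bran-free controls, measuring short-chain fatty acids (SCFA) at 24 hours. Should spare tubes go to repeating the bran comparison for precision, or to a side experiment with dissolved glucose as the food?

**Solution.** Bran's intended job is feeding, but it also furnishes surfaces, much as calcium supplies charge and the feeds supply dense liquid. Repetition would only sharpen an estimate that may overstate feeding.

Choose the side experiment, and put inert solids in it. These can raise SCFA modestly, especially when fine, even after 24 hours with 5% glucose. Laboratories report conflicting results, so verify this locally. Add washed beads matching each bran size, at 0 to 500 mg, holding glucose constant. If fine beads beat coarse at surface areas like the bran's, nutrient access is probably only part of the explanation.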